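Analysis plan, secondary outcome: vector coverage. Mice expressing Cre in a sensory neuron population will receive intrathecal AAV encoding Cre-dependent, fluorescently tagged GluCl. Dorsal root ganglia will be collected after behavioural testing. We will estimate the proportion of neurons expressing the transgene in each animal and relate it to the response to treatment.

Coverage will be scored by amplified in situ hybridisation for tag mRNA, because protein levels may be insufficient for reliable antibody classification. The positivity threshold will be the negative-control-probe mean plus two standard deviations, under identical processing and imaging. We will report the positive fraction of at least 300 neurons per animal. Identically injected Cre-negative mice will provide the leak estimate. As evidence against immunostaining is only qualitative, it will be admissible if a pilot shows distinct positives and matches hybridisation on adjoining sections.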